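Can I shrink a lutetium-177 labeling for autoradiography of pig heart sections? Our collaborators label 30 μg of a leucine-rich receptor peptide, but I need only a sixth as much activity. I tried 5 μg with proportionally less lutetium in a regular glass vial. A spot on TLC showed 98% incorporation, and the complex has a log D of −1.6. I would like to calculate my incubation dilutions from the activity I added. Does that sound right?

A TLC percentage comes from comparing labeled peptide with other radioactive species in the droplet you spotted. Anything attached to the vial is left out. At 5 μg, a peptide with hydrophobic stretches can lose 80% or more to glass despite a negative log D, so your dilutions could be several times too weak. That magnitude is only a sparsely supported guide.

The easiest course is to make the full batch in silanized glass and use a portion. This keeps the same molar activity while providing more peptide relative to the wall.

To economize, try 5, 15 and 30 μg in silanized vials beside your regular vial, with identical volume and heating. Draw off the liquid and count it and the vial separately. Recovery equals decay-corrected activity withdrawn divided by activity added. Choose a mass that recovers reliably, keeping your current setup if it already does.

Base the dilutions on measured liquid activity and purity. If you add carrier without more lutetium, recalculate MBq per nmol and check specific binding on your sections.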